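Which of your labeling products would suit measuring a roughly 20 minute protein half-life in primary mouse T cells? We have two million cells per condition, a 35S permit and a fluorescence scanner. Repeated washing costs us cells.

A 35S methionine/cysteine protein labeling mix is the best fit, whichever supplier you use. AHA with fluorescent click detection would suit your scanner, but short pulses in so few primary cells may give too little signal.

1. Wash once, then starve for 15 minutes in methionine/cysteine-free RPMI with dialyzed serum.
2. Pulse each condition for 10 minutes in 200 µL at about 0.5 mCi/mL.
3. Chase without washing by adding ten volumes of warm medium containing 5 mM each of unlabeled methionine and cysteine.
4. Take equal aliquots onto ice at 0, 10, 20, 40 and 60 minutes, pellet once, lyse and immunoprecipitate.

That leaves 400,000 cells per point, so test the zero first. Resting T cells label weakly and may need pooling.

This chase usually stops labeling. If signal rises after zero, continued incorporation may be masking decay, so try cycloheximide in the chase medium, though it can itself alter turnover.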